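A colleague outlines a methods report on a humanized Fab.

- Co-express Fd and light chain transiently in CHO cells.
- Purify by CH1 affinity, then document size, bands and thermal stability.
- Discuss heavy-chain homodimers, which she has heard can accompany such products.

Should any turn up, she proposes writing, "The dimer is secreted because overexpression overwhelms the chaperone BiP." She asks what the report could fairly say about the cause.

The proposed sentence presents a possible contribution as a settled cause. It also skips the better understood matter of why the chains pair. I would revise the work in this order.

1. **Identify the dimer before explaining it.** Fd homodimer binds CH1 resin and has Fab-like size, bands and melting behavior, so the outlined tests could pass a mixture as pure. Add non-reduced intact LC-MS and compare the spectrum with calculated Fd–light and Fd–Fd masses. The latter peak demonstrates homodimer without giving its exact abundance. The former alone supports Fab, down to the detection limit.

2. **State the basis of pairing directly.** Suitable wording is, "Certain humanized heavy chains form stable, disulfide-linked homodimers through a Fab-like interface, promoted by particular CDR2 and CDR3 residues. They are secreted in transient CHO culture even when light chain is co-transfected." Add that most antibodies give no appreciable dimer.

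3. **Offer the secretion mechanism as a possibility.** She could continue, "BiP normally retains unpaired CH1. A second heavy chain may take the place of light chain and release BiP. Leakage during transient overexpression may contribute, but is unlikely to explain secretion entirely." It is relevant that full-length heavy-chain dimers can also form in a stable Drosophila line.

4. **Keep any remedy separate from that mechanism.** If she finds dimer, the first thing to try is a fivefold molar excess of light-chain DNA. This transfection mix can render a few percent undetectable in IgG, at the expense of some yield. She must repeat the intact mass to learn whether it works for her Fab, and should credit any improvement to the mix without drawing conclusions about BiP.

My recommendation is to add the mass measurement now and, if it shows Fd–Fd, replace her sentence with the wording in steps 2 and 3.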